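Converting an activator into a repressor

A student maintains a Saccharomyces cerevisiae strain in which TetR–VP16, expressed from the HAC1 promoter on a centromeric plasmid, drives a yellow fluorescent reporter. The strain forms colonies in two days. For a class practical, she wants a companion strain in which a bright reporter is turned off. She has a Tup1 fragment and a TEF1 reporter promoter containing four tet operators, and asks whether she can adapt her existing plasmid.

Most people would simply replace VP16 with Tup1, and here that is correct. The swap causes trouble when the DNA-binding domain is Zif268, whose nine-base site recurs throughout the genome. Such repressors can cripple growth even though the activator is harmless, probably by silencing essential genes. Her plasmid already uses TetR, which has a 19-base operator and supports normal growth when fused to Tup1. She should make the swap with an SV40 nuclear localisation signal in the linker, pick colonies after two or three days, and compare reporter fluorescence with and without repressor.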